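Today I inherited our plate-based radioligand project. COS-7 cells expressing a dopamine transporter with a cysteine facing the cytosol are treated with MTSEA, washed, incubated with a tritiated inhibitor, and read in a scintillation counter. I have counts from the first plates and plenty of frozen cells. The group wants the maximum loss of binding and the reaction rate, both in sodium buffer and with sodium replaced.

A counter adds up the binding in a well. It cannot tell a modified transporter that still binds from one that never met MTSEA. These are whole cells, and I cannot count on even millimolar MTSEA getting inside in useful amounts. Poor entry would shrink both numbers I have been asked for, however well the replicates agree.

First, I will keep binding as the readout, because uptake will collapse once I add detergent. Excess unlabeled inhibitor will define the nonspecific counts to subtract.

Second comes the plate that matters most. Rows will get digitonin from zero to about 50 μg/mL, and columns will get MTSEA from 1 μM to 5 mM, plus a reagent-free column. After five minutes I will wash, measure binding, and divide each row by its own reagent-free value.

Third, I will pick the lowest digitonin dose that gives maximal inhibition with solid specific binding left in the control. I should check that the cells stay attached and that uptake has collapsed in sister wells. The familiar 25 μg/mL rests on one site in HeLa cells, so I cannot simply borrow it. Residual binding suggests a real partial effect only if it has leveled off along both rows and columns.

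Fourth, I will run the parent without the cysteine at my chosen dose. It may lose some binding, but it needs to react much more slowly.

Fifth, I will fit the IC50, convert it to molar units, and calculate k = ln(2)/(300 s × IC50).

Sixth, I will replace sodium only during the MTSEA step, then wash every well into the same binding buffer. Faster modification would suggest a more open cytoplasmic pathway, though lost binding would not show that this residue touches dopamine.

If we later switch to membrane fragments with the cytoplasmic face already exposed, I can drop the detergent series.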